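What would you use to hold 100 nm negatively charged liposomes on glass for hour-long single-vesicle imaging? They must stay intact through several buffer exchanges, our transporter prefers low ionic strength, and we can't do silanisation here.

I'd use biotinylated PLL-g-PEG with NeutrAvidin. It adsorbs to glass from water, and the PEG keeps vesicles from rupturing.

- Clean the glass with plasma, or Hellmanex followed by 1 M KOH, and rinse well.
- Coat for 30 minutes with 0.1 to 0.5 mg/ml PLL-g-PEG, including 1 to 10% of the biotinylated version, in 10 mM HEPES at pH 7.4.
- Rinse, add 0.05 mg/ml NeutrAvidin for ten minutes, and rinse thoroughly.
- Add liposomes containing 0.1 to 0.5 mol% DSPE-PEG2000-biotin, starting around 1 micromolar lipid, and wash when the density looks right.

Load in 50 to 100 mM salt if the transporter tolerates it briefly, since charge effects are strongest at low ionic strength. The tethers will hold when you lower it, but balance the osmolarity with sucrose and keep air out of the channel. Check once that an encapsulated dye stays in through an hour of exchanges, and that few vesicles stick without NeutrAvidin.

Biotin-BSA at 1 mg/ml is a cheaper alternative, and better if your vesicles stick to exposed polylysine, though it usually gives more protein background. A supported DOPC bilayer with biotin lipid passivates very well, but tethered vesicles can diffuse, so choose it only if you can track them. Avoid plain polylysine, which can make anionic vesicles leak or burst.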